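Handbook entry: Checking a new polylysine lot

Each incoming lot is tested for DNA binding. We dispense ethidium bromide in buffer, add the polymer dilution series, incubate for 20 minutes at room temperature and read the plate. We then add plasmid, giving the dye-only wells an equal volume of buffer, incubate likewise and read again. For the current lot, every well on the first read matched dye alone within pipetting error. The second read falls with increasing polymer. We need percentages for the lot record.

An ethidium reading includes background from free dye, and subtracting dye alone is valid only if the polymer leaves that background unchanged. Some copolymers quench it, which exaggerates exclusion and calls for a separate blank at each concentration. Here, the first read already shows that polymer without DNA has no effect across the series, so use the ordinary calculation.

1. Average the dye-only wells from the second read to obtain B, because these have the same final volume as the samples.
2. Average the wells containing plasmid and dye without polymer to obtain D, which defines full accessibility.
3. Convert each sample reading S to 100 × (S − B)/(D − B). One blank serves for all wells because this lot does not dim the dye.
4. Look for a plateau and confirm binding by gel retardation, which provides an independent check.
5. Enter the values as relative dye accessibility, since fluorescence does not establish how compact the particles are.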